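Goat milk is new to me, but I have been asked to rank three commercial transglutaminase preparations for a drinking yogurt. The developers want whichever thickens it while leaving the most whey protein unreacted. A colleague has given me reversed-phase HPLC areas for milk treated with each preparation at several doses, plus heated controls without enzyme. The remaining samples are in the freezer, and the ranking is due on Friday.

These areas come from UV absorbance, summed over everything leaving the column within a retention window. The enzyme creates new cross-linked species, and any that fall in a whey window get counted as whey protein. That is the probable reason such peaks can enlarge while monomers dwindle. If I rank by area, I might reward the preparation that makes the most interfering material.

I do not know how large the effect is in goat milk, so I must check directly. I will start by dividing each area by its heated control. Ratios above one, outside replicate scatter, flag interference, but ratios close to one clear nobody.

Then I will separate all the samples by size on non-reducing 4–20% SDS-PAGE, alongside unheated goat milk and protein standards. Calibrated densitometry will give me treated monomer divided by control monomer for each whey protein. My ranking will rest on those fractions, compared at doses giving similar thickening, with differences inside the error called ties.

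If the gels are not ready by Friday, I will report casein conversion and leave whey survival open.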